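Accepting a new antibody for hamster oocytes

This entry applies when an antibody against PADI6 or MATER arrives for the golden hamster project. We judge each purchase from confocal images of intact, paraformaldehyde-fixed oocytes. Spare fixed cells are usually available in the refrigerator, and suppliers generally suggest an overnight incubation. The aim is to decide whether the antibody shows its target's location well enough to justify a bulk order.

1. Fix and permeabilize fresh oocytes, because overnight storage can give these proteins a false cortical ring in mice.
2. Apply primary promptly for one hour at room temperature, since overnight incubation also produces rings. Wash and finish staining that day.
3. Stain matched cells after a night in buffer, because results differ between labs and hamsters may behave differently.
4. Divide mean cortical by mean interior signal, excluding nuclei. An increase with waiting implicates handling.
5. Check persistent rings in sections, which expose the interior, before judging the antibody.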